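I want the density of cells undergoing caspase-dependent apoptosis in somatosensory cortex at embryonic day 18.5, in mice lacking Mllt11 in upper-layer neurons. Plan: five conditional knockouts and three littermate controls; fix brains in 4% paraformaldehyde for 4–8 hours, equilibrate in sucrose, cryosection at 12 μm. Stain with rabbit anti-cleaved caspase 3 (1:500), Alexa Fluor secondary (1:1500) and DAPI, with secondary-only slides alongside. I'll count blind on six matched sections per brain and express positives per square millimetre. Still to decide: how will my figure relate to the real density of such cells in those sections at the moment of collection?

Let's follow a dying cell to the final count. It activates caspase 3, condenses, fragments and is engulfed. Clearance is quick, so we see only a small share of all the cells that die during development. That would matter for cumulative death, but we want those dying at collection, and cells already cleared don't belong in that number. We may miss the very earliest and latest stages, but cleaved caspase 3 marks the main execution phase.

Next our cell meets fixative. Could it lose the signal, or could healthy neighbours gain it? An embryonic brain is small, and with prompt immersion, 4–8 hours should preserve the epitope without heavy masking. There is little opportunity for new apoptosis to develop in cold fixative. Sucrose and freezing leave the crosslinked protein in place, and antibodies readily penetrate a permeabilised 12 µm section.

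Finally we count it. One cell can become several positive fragments, and embryonic red cells can autofluoresce. Either could matter when true positives are sparse, but DAPI lets us score a cluster around condensed chromatin as one cell, and the secondary-only slides reveal autofluorescence. Cells cut at the section faces would complicate conversion to a volume density, but we are asking only about these sections.

We should therefore expect the figure to be close to the real density at collection, with no large systematic bias. We can proceed as planned and report cleaved caspase 3-positive cells per square millimetre of 12 µm section, as a snapshot at embryonic day 18.5.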